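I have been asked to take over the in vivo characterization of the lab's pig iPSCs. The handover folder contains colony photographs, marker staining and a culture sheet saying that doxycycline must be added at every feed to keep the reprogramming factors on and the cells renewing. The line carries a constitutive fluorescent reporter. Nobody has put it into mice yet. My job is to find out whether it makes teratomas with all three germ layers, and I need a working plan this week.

The natural first attempt would be two weeks of doxycycline to get the grafts established, then a month or more without it for differentiation. But why should engraftment end the dependence described on that culture sheet? Even a large tumor can shrink to half its width within a week of withdrawal. One half cubed is one eighth, so I could lose most of my sample and wrongly blame the line's potential.

My priority, then, is to accumulate tissue before withdrawing, and to collect soon afterward.

I will keep 2 µg/mL doxycycline on the cells until I lift them, then put 1.5 million under the skin of each NOD-SCID mouse, without matrix. As only about half may take, I need six or more mice per group. One group gets 2 mg/mL in its water from day zero. The other gets none, and I must watch it equally long for the comparison to mean anything.

I should expect to wait two to four weeks for a lump and around seven for it to approach 10 mm. That size is my cue to change to plain water, with humane endpoints always taking precedence. From then on I measure daily and harvest on day seven. If the width halves or slips to 5 mm first, I harvest that day, without hoping for a rebound.

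Histology alone could miss a layer, so I will also stain for βIII-tubulin, smooth muscle actin and SOX17, all of which can show up by then. Only reporter-positive cells count, because the rest could be mouse.

How far can I trust the schedule? Its basis is just one LIF-grown line with an abnormal karyotype, and ours might not form tumors at all. I also don't know whether withdrawal is needed for differentiation, or whether grafts would eventually disappear. If we want greater maturity, I will track regression over longer periods in additional mice and pick a day from those curves.

Success would let me claim three lineages after transgene-supported growth, while complete reprogramming would remain unproven. Should we ever derive a transgene-independent line, I would use the ordinary assay.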